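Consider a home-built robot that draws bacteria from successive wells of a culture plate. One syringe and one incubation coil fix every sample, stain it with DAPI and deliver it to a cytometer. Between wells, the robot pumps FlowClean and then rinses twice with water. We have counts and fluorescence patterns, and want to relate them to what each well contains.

Most people would try neat cleaner. But each well inherits both cells and liquid:

Measured concentration ≈ true concentration + f × preceding concentration.

Cleaner residue ≈ wash strength × fraction surviving rinsing.

Neat FlowClean lowers f little more than water does, yet maximises residue, which probably explains why neat and 10% washes can distort fingerprints. Therefore use one part FlowClean to 99 parts ultrapure water, keeping both rinses. Expect f around 0.01–0.04, far above 0.001. Evidence across instruments is lacking, so measure f with blanks and check patterns against hand-stained cells.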